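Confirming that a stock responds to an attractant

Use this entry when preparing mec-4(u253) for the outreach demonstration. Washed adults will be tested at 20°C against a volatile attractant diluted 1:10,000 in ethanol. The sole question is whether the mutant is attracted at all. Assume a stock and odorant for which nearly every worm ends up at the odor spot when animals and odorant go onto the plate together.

Use the ordinary immediate start. This mutant does clump for about 15 minutes after washing, and when its score is to be compared with another strain's, our default is to let all strains disperse before adding odor. The holdup could reduce a score, although it may just make the worms late. Here, almost all of them reach the attractant anyway, and only a yes or no is needed. Early clumping cannot change that answer.

1. Mark two opposite spots on an unseeded 9 cm plate, equally far from the center. Equal distances keep either side from having an advantage.
2. Wash the adults free of bacteria, because food carried onto the plate competes with the test odor.
3. Put 1 µL of 1 M sodium azide on each mark. It paralyzes arriving worms and so preserves their choice.
4. Apply 1 µL of diluted attractant to one mark and 1 µL of ethanol to the other. The second spot controls for the solvent.
5. Immediately deposit the worms at the center and remove excess liquid, which would otherwise hold them in the drop.
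6. Set up plates with ethanol on both marks in the same way. These expose any preference for one side.
7. Leave all plates undisturbed for the same customary assay period, then count paralyzed worms in one stereomicroscope field centered on each mark. A fixed time and area keep the counts comparable.
8. Calculate (odor − control) / (odor + control), and record what fraction of the worms was trapped. This shows that the index represents most of the population.

With nearly all worms at the odor and no matching skew on the solvent plates, record the mutant as attracted and use the stock.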